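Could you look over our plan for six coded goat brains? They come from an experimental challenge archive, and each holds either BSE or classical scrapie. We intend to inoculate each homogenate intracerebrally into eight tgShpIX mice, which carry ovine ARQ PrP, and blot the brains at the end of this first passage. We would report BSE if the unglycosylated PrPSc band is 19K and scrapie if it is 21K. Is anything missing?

You need two more hosts. Experimental goat BSE gives 21K in a minority of tgShpIX mice, and a few scrapie isolates give 19K in ARQ mice, so your rule could mislabel either.

Give each homogenate to ovine VRQ (tg338) and bovine PrP (tg110) mice as well. For each line, multiply the fraction positive by a score for mean survival: 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 beyond that.

Look for a VRQ value about 0.5 or more below both other values, which points to BSE. Before ordering animals, check that your existing BSE references keep a wide gap, and that no scrapie reference approaches it, when mean survivals are shifted by their standard errors.

Blot every positive brain separately. Scrapie often gives 19K in VRQ and bovine PrP mice, so confirm BSE by its mostly diglycosylated pattern in tg110, where scrapie-derived 19K is much less glycosylated.

Exclude BSE only when transmission and blots both support scrapie, and report disagreement as inconclusive.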